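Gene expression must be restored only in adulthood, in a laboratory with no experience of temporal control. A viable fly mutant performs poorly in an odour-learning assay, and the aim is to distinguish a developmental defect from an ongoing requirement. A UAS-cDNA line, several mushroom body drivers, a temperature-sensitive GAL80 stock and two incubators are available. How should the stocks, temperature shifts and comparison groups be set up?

Use the TARGET system, raising flies at 18°C, where GAL80ts blocks GAL4, and shifting adults to 30°C to switch on the cDNA. Build one stock carrying the mutation and driver, and another carrying the mutation, UAS-cDNA and tub-GAL80ts, so their progeny are homozygous mutant with one copy of each transgene. Check chromosome locations first, since you may need recombinants, and match genetic backgrounds by about five backcrosses.

Choose a driver that rescues at 25°C without GAL80ts. OK107 is strong and broad, while MB247 is more restricted and makes a useful confirmation.

Set the incubators to 18°C and 30°C, with matched humidity and light cycles, and run four regimes: always cold, warm only as adults, warm only until eclosion, and always warm. Development takes about 19 days at 18°C and nine when warm, so stagger the crosses. For adult induction, shift two-day-old flies for three days. Give the development-only group about five days at 18°C for protein to clear, matching test ages as closely as possible. Drop to 29°C if warm rearing reduces survival.

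In every regime, compare the rescue flies with wild type and with mutants lacking either the driver or the cDNA, since heat itself affects learning. The driverless control also reveals leaky expression. Measure rescue against the mutants carrying the same driver without the cDNA, including when choosing a driver, because the insertion itself may shift the mutant's score and hide or mimic rescue. OK107, for example, is inserted at eyeless, a gene needed for mushroom body development. Test everyone at 25°C after an hour or two of acclimation, aiming for 8 to 12 performance indices per group, and check odour avoidance and shock or sugar responses.

Adult-only rescue shows that adult expression is sufficient, while rescue only after developmental expression points to a developmental role. If only the always-warm group rescues, both stages may matter, or adult induction may need longer. Rescue in the always-cold group suggests leak, which a second GAL80ts copy can reduce if it depends on the driver.

Before starting behaviour, put a temperature logger in each incubator and pilot the shifts with UAS-GFP. Confirm clearance by staining for your own protein, because GFP persists for days.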